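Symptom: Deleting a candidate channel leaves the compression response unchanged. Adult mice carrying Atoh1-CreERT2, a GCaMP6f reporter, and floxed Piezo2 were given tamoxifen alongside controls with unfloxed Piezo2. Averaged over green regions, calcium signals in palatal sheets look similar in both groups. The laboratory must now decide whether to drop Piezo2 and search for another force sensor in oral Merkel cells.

Concluding that Merkel cells do not need the channel would assume that they supplied the signal. In the adult palate, most cells labeled by Atoh1-CreERT2 can be other epithelial cells that respond to force themselves. Their activity could conceal even a complete loss of the Merkel response.

Take these steps before changing targets.

1. Co-stain both genotypes for GFP and keratin 8 (K8). Divide the double-positive count by the GFP-positive count to learn how much of the label belongs to Merkel cells. Poor selectivity is only thinly documented, and your alleles may behave differently.

2. Replace regional averages with traces from single cells confirmed as K8-positive. Compare their peak (F − F0)/F0 after background subtraction, with F0 as the prestimulus baseline. Include silent cells that respond to 75 mM KCl when comparing responding fractions.

3. If the label is mostly K8-negative, rebuild and validate the cross with VGLUT3-Cre, remembering that it also acts in some sensory neurons.

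4. Confirm loss of Piezo2 in the Merkel cells, since reporter expression does not prove deletion.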